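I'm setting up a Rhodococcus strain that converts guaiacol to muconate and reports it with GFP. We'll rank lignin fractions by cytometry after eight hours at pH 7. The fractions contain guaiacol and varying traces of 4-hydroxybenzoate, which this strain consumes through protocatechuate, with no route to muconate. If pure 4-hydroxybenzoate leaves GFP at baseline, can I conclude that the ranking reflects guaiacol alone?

That control examines a compound while the sensor is idle, though your samples will present it while the sensor is working. Anything that turns an existing response up or down would pass unnoticed. Plant pathologists face this with fungal suppressors of immunity, which show no activity until a separate trigger provokes the cell death that they suppress.

Guaiacol is your trigger, and 4-hydroxybenzoate could alter its uptake, its conversion or the cell's physiology. If it enhances the response, a mediocre fraction could outrank a richer one. Your baseline result would show only that it doesn't induce GFP by itself.

A co-substrate with no route to the ligand can still amplify the signal. In Corynebacterium glutamicum ΔcatB, quinate alone leaves the muconate sensor dark, yet 0.1 mM increases its response to benzoate. Deleting qsuB, the link to protocatechuate, abolishes this, although the mechanism is unsettled. Rhodococcus may behave differently, so run replicated cultures with no addition, an unsaturated guaiacol dose, 4-hydroxybenzoate, and the pair. Compare the fluorescence that guaiacol adds with and without its companion, titrating down to your trace levels. If the increments differ, rank the fractions by HPLC.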